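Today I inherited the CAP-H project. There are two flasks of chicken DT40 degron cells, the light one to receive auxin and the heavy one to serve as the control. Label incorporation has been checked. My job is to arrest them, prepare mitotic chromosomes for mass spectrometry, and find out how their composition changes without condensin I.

Would both kinds of chromosome survive lysis equally? Probably not, since condensin loss seems to weaken them. If I pool cells, I could lose half the mutant material and mistake that for protein loss. Scaling histones back up might just inflate the background.

So I'll purify separately, measure DNA with PicoGreen ahead of SDS, and pool equal DNA masses. After checking that core histones are close to even, I'll compute log2(R_protein/R_H4) from light/heavy ratios.

Fragility isn't established for my line, so I'll also record DNA recovered per mitotic cell.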